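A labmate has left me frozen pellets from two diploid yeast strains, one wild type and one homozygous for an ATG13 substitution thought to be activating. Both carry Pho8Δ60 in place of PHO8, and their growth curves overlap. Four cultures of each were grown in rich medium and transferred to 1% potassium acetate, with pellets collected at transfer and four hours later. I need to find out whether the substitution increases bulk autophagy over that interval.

I should run the standard assay on these pellets and compare the increases directly. Potassium acetate supplies no nitrogen, so proliferation largely stopped during the interval I care about. I would worry about a hidden signal if the cells had kept multiplying in rich medium, where growth dilutes activated reporter. That is when a hydroxyurea arrest is useful. These cells could already accumulate the enzyme, so there is no reason to regrow them with a drug.

Here is my order of work.

1. I'll pair each starting pellet with its four-hour partner and include both genotypes in every processing batch.
2. I'll break the cells with glass beads in cold assay lysis buffer, spin out the debris, and keep the extracts on ice.
3. I'll measure protein in each extract against a standard curve, so that uneven breakage doesn't pass for a biological difference.
4. I'll use a four-hour extract to find a protein amount and reaction time within the linear range of our p-nitrophenyl phosphate assay.
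5. I'll run all extracts under those conditions, stop the reactions after equal times, and read absorbance at 405 nm, correcting for substrate and extract blanks.
6. I'll convert the readings to product per minute per milligram of protein, then subtract each culture's starting value from its final one.
7. I'll confirm that wild type shows clear induction. If it doesn't, I need to troubleshoot before interpreting the mutant.
8. I'll average any technical repeats and compare the four mutant increases with the four wild-type increases, giving the difference and its 95% confidence interval.

A larger increase would support enhanced autophagy in acetate. Similar increases with a narrow interval would argue against any substantial enhancement, and I can report that as it stands. What the allele does during fed growth is a separate question.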